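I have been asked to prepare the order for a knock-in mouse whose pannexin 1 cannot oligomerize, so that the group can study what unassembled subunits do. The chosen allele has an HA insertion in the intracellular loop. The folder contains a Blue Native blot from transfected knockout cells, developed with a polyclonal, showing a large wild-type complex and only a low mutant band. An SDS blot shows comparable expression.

The whole mouse depends on this allele failing to assemble, and all I know is that one serum did not see a complex. If HA interrupts a major epitope and oligomerization buries the remainder, I could get this picture from assembled channels. Denatured samples cannot tell me otherwise.

I'll check surface delivery and solubility, then divide a fresh lysate between native blots for the serum and anti-HA. I need untagged protein, empty knockout cells, and an active construct with HA elsewhere. Our SDS dilution may be far too weak, so I'll titrate and take several exposures.

Would two negative blots satisfy me? No, because HA could be tucked away as well. I also need currents and dye uptake, ideally near native expression.

If either antibody reveals a specific full-size complex, this allele cannot serve our purpose, even if it has a partial defect. If activity persists without a band, I still cannot call it unassembled. I'll place the order only if both probes show small forms alone and channel activity is correspondingly lost.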